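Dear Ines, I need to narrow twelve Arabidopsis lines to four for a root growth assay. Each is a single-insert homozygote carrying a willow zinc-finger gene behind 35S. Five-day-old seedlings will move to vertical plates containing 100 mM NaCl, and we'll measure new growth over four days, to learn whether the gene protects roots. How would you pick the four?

Segregation is the usual worry, but your lines are already homozygous. I would think more about the transfer, because you need something to stay switched on after its surroundings change. Cells under stress revise which genes they transcribe and which messages they destroy, and an introduced gene depends on that same machinery.

Your willow transcript could therefore be plentiful on day five and scarce during the days when growth counts. If you picked lines before transfer, you might see roots no better than wild type and abandon a gene that works. The evidence for such losses is narrow, so I can't say whether yours will suffer one.

Pick the four by their expression on salt, since 35S doesn't guarantee that a high level will last. Move five-day-old seedlings of every line, plus wild type, to either 100 mM NaCl or fresh control plates. Collect roots within the growth window, say after 48 hours, in three independent pools per condition. Run qPCR against references that salt doesn't shift, and compare each line with its own control. If one line alone falls, suspect its insertion site and pass over it. Take forward the four with the most transcript in salted roots.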